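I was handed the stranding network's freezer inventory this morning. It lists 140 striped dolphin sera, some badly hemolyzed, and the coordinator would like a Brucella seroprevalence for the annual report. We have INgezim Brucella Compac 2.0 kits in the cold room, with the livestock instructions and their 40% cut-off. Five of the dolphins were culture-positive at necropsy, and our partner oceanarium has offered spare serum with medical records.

The kit will produce readings for any species, but can I trust its dilutions? It only measures how much its own antibody is kept from binding, and concentrated dolphin serum probably does some of that without any Brucella exposure. At 1:5 I could mislabel something like one clean animal in four or five, and 1:10 would still leave some. By 1:40 I would risk losing real cases. I will therefore plan on 1:20, which is 5 µL of serum plus 95 µL of diluent, read at 40%.

That figure has little validation behind it, so I will titrate first. Strandings of unknown status cannot be my negatives. I need dozens of oceanarium animals with earlier negative tests, no wild contact and no suspicious history. They and my five confirmed cases go on in duplicate at 1:5, 1:10, 1:20 and 1:40. From the optical densities I will compute 100 × (1 − sample / negative control), discard dilutions that flag any negative, and keep whichever remaining one catches the most cases. Five positives leave sensitivity very uncertain, so my report will say "provisional" and show confidence intervals.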